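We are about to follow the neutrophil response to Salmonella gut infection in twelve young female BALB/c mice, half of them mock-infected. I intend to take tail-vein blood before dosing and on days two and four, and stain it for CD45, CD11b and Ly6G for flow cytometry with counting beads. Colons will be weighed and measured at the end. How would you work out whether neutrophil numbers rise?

A hasty result given only as a percentage of leukocytes would confuse a gain in neutrophils with a loss of lymphocytes, so use your beads to obtain absolute numbers.

Your markers are right for the job. Ly6G misleads in colon tissue, where distal colonocytes express it even in healthy mice. Your stained samples are blood, which contains no colonic epithelium, and Ly6G remains the standard neutrophil marker there.

1. Collect anticoagulated blood at the same time of day on each occasion.
2. Stain a measured volume with your panel, lyse the red cells and add a known number of beads, without washing.
3. Gate single CD45-positive cells, then take the CD11b-positive, Ly6G-positive population as neutrophils.
4. Divide neutrophil events by bead events, multiply by the number of beads added, and divide by the blood volume in microlitres.

Report Ly6G-gated neutrophils per microlitre, and compare the change from baseline between infected and mock-infected mice on days two and four.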